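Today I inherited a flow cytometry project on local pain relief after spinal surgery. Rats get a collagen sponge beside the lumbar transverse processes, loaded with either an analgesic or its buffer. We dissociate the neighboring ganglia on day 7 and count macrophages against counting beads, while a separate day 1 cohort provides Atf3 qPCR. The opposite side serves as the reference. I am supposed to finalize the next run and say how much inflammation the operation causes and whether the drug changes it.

The drug comparison looks sound, but every operated side contains a sponge. Collagen wetted only with buffer can bring macrophages into nearby ganglia, probably without touching them, and a cytometer will count those cells just as a microscope would.

I could be tempted to treat high Atf3 as confirmation that the dissection brought them in. However, an operation without an implant can induce that marker just as strongly and leave fewer macrophages. The opposite side cannot settle this, since it lacks both the operation and the material.

So I will book a third set of rats for the full dissection and closure with nothing inserted. Using macrophages per ganglion, I will take that set minus the reference for surgery, buffer sponge minus that set for the implant, and analgesic minus buffer sponge for the drug. Atf3 gets the same subtractions independently. Matching Atf3 with extra cells in implanted rats would mean that surgical injury is an incomplete explanation.

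Support for this effect is narrow, so I will check our material with ED1 counts on ganglion and nerve sections too.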